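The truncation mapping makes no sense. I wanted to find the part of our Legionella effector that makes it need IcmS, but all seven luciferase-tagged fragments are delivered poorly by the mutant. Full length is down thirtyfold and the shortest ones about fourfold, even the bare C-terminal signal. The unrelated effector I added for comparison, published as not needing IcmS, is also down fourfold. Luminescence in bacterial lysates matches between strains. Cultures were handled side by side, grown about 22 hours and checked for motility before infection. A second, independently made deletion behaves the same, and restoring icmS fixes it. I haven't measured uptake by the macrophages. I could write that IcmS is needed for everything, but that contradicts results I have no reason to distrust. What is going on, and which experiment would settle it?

You probably have two effects superimposed: a general fourfold delivery defect, and a further seven- to eightfold IcmS requirement in your full-length effector. The shortest fragments match your independent control, so they are behaving as IcmS-independent. There are two plausible sources for the general defect.

1. Most likely, the mutant is short of DotL. Without IcmS, this coupling protein is degraded on entry into stationary phase, which would affect every substrate. Your motile, 22-hour cultures fit, and growing them side by side doesn't help because only the mutant loses DotL.
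2. The macrophages may take up fewer mutant bacteria. Complementation would fix that too, so it remains open. Spin the bacteria onto the cells and normalise to uptake.

To settle it, harvest wild type, mutant and complemented strains at late exponential phase, early stationary phase and 22 hours. Take the first sample while OD is still rising, without waiting for motility, since Dot/Icm already works by then. If your fusions are inducible, induce in early exponential phase, about 2.5 hours beforehand. From each culture, blot DotL against DotF, measure uptake by inside/outside staining, and assay delivery of full length, the bare signal and the unrelated effector. Compare strains within each time point, since younger cultures infect less well.

If DotL and control delivery recover together in the youngest cultures while full length stays low, DotL loss is your explanation, and you should rerun the fragments at that harvest point. If the fourfold gap tracks uptake despite normal DotL, it is entry.

Meanwhile, divide each fragment's fold defect by the control's. Your candidate region lies where that ratio falls from about seven towards one, so you may already have your map.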